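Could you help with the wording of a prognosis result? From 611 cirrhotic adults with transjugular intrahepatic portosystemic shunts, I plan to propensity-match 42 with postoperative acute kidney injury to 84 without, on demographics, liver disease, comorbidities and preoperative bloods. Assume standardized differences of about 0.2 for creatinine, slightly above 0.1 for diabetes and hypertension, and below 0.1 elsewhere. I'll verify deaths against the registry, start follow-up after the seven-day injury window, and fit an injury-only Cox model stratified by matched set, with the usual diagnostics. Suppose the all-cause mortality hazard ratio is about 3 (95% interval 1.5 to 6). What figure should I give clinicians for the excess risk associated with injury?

The main thing to weigh is the remaining creatinine imbalance, since poorer baseline kidney function predicts both injury and death. Its likely size is small, though. If mortality hazard rose by roughly 1.5 to 2 times per standard deviation of creatinine, a difference of 0.2 standard deviations would inflate your ratio by about 8 to 15%. Diabetes and hypertension might add a few percent each. Together, these would bring 3 down to roughly 2.4 to 2.7, well within your interval. For creatinine alone to explain the result, its hazard ratio would have to exceed 200 per standard deviation, which is implausible. Adding it to the stratified model is a reasonable sensitivity check, but I would expect the same conclusion.

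Injury may also mark a difficult procedure, sepsis or early liver deterioration, none of which preoperative matching captures. That would matter if you claimed that preventing injury would prevent the deaths. It does not undermine a prognostic statement, because a marker of deterioration still identifies patients who do worse. Starting follow-up after the injury window also avoids immortal time, provided everyone in the matched sets was alive at that point.

I would give clinicians the threefold figure, worded like this: "Among patients alive seven days after shunt placement, postoperative acute kidney injury was associated with about three times the hazard of death from any cause compared with matched patients without injury (hazard ratio about 3, 95% confidence interval 1.5 to 6)." As an excess, that is a death rate about 200% higher, with an interval of 50% to 500%. It does not mean that three times as many patients eventually die, so for absolute excess risk, add each group's Kaplan–Meier mortality at a fixed time, such as one year.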